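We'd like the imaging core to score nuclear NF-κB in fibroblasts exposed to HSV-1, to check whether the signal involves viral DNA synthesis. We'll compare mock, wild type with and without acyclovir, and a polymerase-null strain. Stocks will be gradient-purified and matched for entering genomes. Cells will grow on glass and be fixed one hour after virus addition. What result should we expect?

Unequal virus doses are the usual worry, but matching the entering genomes deals with that. Your two blocks do share a target, and such pairs can give the same false answer through a common side effect. Later in infection, both leave far fewer templates than wild type has, and hence less viral RNA. That may be how they abolish some responses that don't need replication.

For that gap to open, however, the wild type must have copied its genome. At one hour it hasn't begun, so all your infected cells will contain only incoming templates, and neither block can have caused a shortage.

Expect whatever signal wild type produces at that time to appear under both blocks too. Send the coverslips as planned. We'll image them with identical settings and report nuclear-to-cytoplasmic ratios against mock.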